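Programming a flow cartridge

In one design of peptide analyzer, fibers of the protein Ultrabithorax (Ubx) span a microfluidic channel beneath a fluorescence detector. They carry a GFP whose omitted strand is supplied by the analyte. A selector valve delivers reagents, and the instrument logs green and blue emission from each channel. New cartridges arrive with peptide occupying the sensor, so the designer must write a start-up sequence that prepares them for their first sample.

The decisive setting is the salt concentration of the stripping and refolding reagents, both of which should supply 1.0–1.25 M NaCl. A simple sequence of acid and dilute running buffer lowers the green trace convincingly, yet the trace may never rise again. Removing the peptide exposes a pocket rimmed with negative residues, which are thought to attach to the positive Ubx as the pH recovers. Concentrated salt weakens this attraction. The useful window is narrow, since 0.5 M screens too little and 1.5 M leaves high background, perhaps by trapping old peptide.

Where possible, fit cartridges with 10–20 µm fibers containing one part fusion to nine parts plain Ubx. Make four reagents in a base of 50 mM Tris and 50 mM NaH2PO4, and allow each 10 minutes of contact.

1. Deliver the stripping reagent, which contains 1.25 M NaCl, 0.1% SDS and 100 mM 2-mercaptoethanol at pH 2.0.
2. Switch to the deliberately less salty wash, which contains 0.3 M NaCl at pH 8.75.
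3. Deliver 1.25 M NaCl, 0.1% CHAPS, 10 mM 2-mercaptoethanol and 10 mM imidazole at pH 7.5.
4. Finish with the same mixture containing 20 mM imidazole.

To verify function, fill one channel with 120 µM peptide in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0, and another with buffer alone. Hold them overnight at 25°C. Correct green emission for fiber diameter and blue dityrosine emission, and express it relative to an untreated channel. Two dark channels call for more salt, whereas two bright ones call for less salt, thinner fibers or less fusion protein.

These conditions have only limited support, from soaked fibers taken through one cycle. Each new cartridge design should therefore be checked from 0.5 to 1.5 M NaCl in 0.25 M increments, selecting the greatest ratio between the paired channels.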